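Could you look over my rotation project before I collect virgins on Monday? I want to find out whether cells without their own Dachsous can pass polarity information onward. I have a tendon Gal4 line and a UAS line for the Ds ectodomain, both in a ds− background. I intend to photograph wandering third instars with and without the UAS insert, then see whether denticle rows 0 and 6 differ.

Add two genotypes on Monday: ft− with your driver and insert, and ft− with the driver only. Those outer rows can change even when Ds has no Fat to bind, so your current design could mistake a nonspecific change for transmission. Each mutant needs its own reference because their starting patterns differ.

For every row, work out how much the insert shifts polarity in ds−, then subtract how much it shifts polarity in ft−. Assuming similar side effects in both, claim onward transmission only if the remainder points toward the tendon, its confidence interval across larvae excludes zero, and the intervening row responds.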